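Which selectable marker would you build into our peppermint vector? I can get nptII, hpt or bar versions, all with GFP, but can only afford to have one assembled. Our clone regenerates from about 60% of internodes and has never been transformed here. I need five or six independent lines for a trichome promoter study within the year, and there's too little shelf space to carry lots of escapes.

I'd build the nptII version. Kanamycin has the best track record in peppermint, which counts for a lot with an untested clone, and GFP will let you discard escapes before they take up shelf space.

Hygromycin often gives tighter selection, but it can brown the explants and suppress regeneration, so I'd choose hpt only if your clone proves unusually tolerant of kanamycin. The bar gene has also worked in peppermint, but makes most sense if you want herbicide tolerance or to screen plants by spraying.

Before paying for assembly, spend four to six weeks on a kill curve. Put about 20 uninoculated internodes per dose on regeneration medium with 0, 10, 20, 35, 50 and 100 mg/L kanamycin, and take the lowest dose that stops green shoots. I'd expect roughly 15 to 50 mg/L. If shoots still come through at 100, test hygromycin at 2.5 to 20 mg/L.

For the transformation itself, I'd start this way:

- Use EHA105 at an OD600 of about 0.5 with 100 µM acetosyringone, and co-cultivate for three to four days.
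- Move to kanamycin plus 200 to 300 mg/L timentin, transferring every two weeks to keep selection steady.
- Plan on three staggered batches of 100 to 150 internodes. Even 2% transformation would give six to nine lines, though your 60% regeneration doesn't guarantee that rate.
- Keep one uniformly fluorescent shoot per explant so that the lines are independent, root it on kanamycin and confirm by PCR.

Aim for eight to ten lines, because promoter activity varies with insertion site. If the first batch gives fluorescent callus but no shoots by about ten weeks, lower the kanamycin and lean more on GFP screening. Infected cells under selection may also need different hormones, though that's uncertain in mint. To check, keep part of the next batch on another auxin (such as IAA in place of IBA) at a few closely spaced doses through shoot formation, and count fluorescent shoots against your usual medium.

This assumes the GFP is constitutive, so give your trichome promoter a separate reporter, such as intron-GUS, which also avoids gland autofluorescence. Keep it well away from any 35S enhancer in the vector, since that can distort the expression pattern.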